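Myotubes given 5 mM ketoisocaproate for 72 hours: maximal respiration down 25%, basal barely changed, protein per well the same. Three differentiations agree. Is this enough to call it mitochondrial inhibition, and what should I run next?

Not yet. You have a reproducible loss of maximal respiratory capacity, but that could also come from fewer mitochondria, altered substrate supply or an assay artifact.

I'd first retitrate FCCP in both groups, roughly 0.5 to 3 µM, because a shifted optimum can mimic lost capacity. Include wells without oligomycin, which can depress the measured maximum. Match the medium pH, and use a 5 mM NaCl control if your ketoisocaproate is the sodium salt.

On the same plate, compare acute addition, 72 hours of treatment, and treatment followed by a 24 hour washout. An immediate drop suggests direct inhibition or substrate competition, while a slow, persistent one suggests remodeling.

The most informative follow-up is respiration in permeabilized cells with ADP, comparing pyruvate/malate, glutamate/malate and succinate/rotenone. A pyruvate-only defect points to pyruvate transport or dehydrogenase, both plausible targets for this ketoacid. Loss with both NADH-linked substrates suggests complex I or upstream dehydrogenases, while loss with all three suggests lower mitochondrial content or a downstream defect.

Ketoisocaproate may also speed the breakdown of riboflavin, which supplies respiratory cofactors, so add the ketoacid just before use. Whether this matters in your medium is uncertain. Measure riboflavin in cell-free treated and control media before and after 72 hours at 37 °C. If it's lower with treatment, restore it and retest respiration.

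Save parallel wells for citrate synthase activity and OXPHOS and myosin heavy chain blots, since equal protein doesn't guarantee equal mitochondria or differentiation. Finally, try 0.1, 0.5, 1 and 5 mM, as your dose is roughly a hundred times normal plasma levels.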